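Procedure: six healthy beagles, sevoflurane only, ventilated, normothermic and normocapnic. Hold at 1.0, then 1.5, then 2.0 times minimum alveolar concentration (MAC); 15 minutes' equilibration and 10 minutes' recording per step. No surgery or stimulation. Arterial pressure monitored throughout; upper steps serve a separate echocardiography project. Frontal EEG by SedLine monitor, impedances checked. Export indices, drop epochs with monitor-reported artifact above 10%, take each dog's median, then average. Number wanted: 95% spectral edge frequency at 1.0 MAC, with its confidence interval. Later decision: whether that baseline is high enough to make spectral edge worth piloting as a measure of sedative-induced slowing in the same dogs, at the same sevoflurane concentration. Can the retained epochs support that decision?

The first concern is what sevoflurane does to the EEG besides slowing it. At high concentrations it can produce burst suppression and epileptiform discharges. Both are cerebral signals that can pass an artifact filter, and both can leave the spectral edge misleadingly high. Hypotension at those concentrations could alter the EEG further. These would be serious problems for interpreting the 1.5 and 2.0 MAC steps.

The requested number, however, comes only from 1.0 MAC, where largely continuous activity is expected in healthy, unstimulated dogs. That step comes first, so the deeper ones cannot carry over into it. Each dog's median also limits the influence of occasional discharges or brief suppression. Fifteen minutes at a steady concentration covers several brain equilibration time constants, no injectable drug is wearing off, and temperature and carbon dioxide are controlled.

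The electrodes also record frontal muscle, and good impedances do not exclude that signal. Sustained muscle tone is unlikely without stimulation at this depth, but it could raise the spectral edge throughout a recording, which a median would not correct. The monitor's own EMG index and suppression ratio would expose persistent contamination of either kind without further recording. Its human design matters less here, because spectral edge is calculated from the power spectrum and does not depend on the proprietary depth index. Any effect of filtering or montage would be shared by a pilot using the same set-up.

As for precision, six dogs give a 95% confidence interval of about 1.05 between-dog standard deviations on either side of the mean. That is coarse for a reference value but reasonable for judging whether there is room for slowing, particularly in the same animals at the same concentration. Whether a sedative actually lowers the edge, or tips the EEG into suppression, is a question for the pilot itself.

The retained 1.0 MAC epochs can be expected to support the decision. I recommend proceeding as planned, reading the EMG index and suppression ratio alongside each dog's median.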